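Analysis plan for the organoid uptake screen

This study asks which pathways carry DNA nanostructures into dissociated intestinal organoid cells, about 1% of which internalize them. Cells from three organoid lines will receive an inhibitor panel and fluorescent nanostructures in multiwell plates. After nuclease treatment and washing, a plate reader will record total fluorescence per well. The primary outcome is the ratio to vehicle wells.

Well fluorescence sums genuine uptake by rare cells and leakage into any cells a drug damages. Slight damage can therefore conceal inhibition despite nuclease treatment.

For every line and dose, we will image parallel wells given impermeant dye during exposure. We will calculate kd/f from the newly leaky fraction (d), competent fraction (f) and leaky-to-competent cargo brightness (k). Only conditions scoring well below 0.5, our target decrease, will inform pathway assignments. Large increases will be reported as probable damage. Because this criterion is unvalidated, we will also examine cell morphology.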